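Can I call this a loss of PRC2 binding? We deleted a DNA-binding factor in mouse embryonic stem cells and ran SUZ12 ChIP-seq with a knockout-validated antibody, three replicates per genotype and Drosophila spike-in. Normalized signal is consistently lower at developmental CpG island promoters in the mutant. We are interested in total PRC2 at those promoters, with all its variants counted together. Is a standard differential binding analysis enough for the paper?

Yes, the standard analysis answers your question.

A single subunit misleads when it also reaches chromatin outside the complex you care about. The HUSH subunit MPP8 is an example. It binds independently at TRIM28-occupied LTR elements, so its signal there can increase while HUSH is being lost. People in that position need to profile the defining subunit, TASOR, in every condition and split their MPP8 results by TRIM28 occupancy.

You immunoprecipitated SUZ12, which is a defining core subunit of PRC2. It is present in both PRC2.1 and PRC2.2, but you want those counted together, so both pools belong in your measurement. You have already chosen the right protein.

Build a consensus peak set from both genotypes, count reads in each replicate, and supply your spike-in scaling factors to DESeq2 or DiffBind. Report log2(mutant/wild type) with adjusted p-values for the promoters of interest, and show a few representative tracks. If the decrease holds up in that test, describe it as reduced PRC2 occupancy at those promoters.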